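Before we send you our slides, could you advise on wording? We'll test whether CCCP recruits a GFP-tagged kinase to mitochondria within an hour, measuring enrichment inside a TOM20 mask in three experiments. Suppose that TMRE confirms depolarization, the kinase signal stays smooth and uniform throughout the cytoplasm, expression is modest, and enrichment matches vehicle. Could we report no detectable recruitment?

A negative from a mask always makes me pause, because the protein must both accumulate and do so inside the boundary. Responses that meet only the first condition disappear from the score. That is how Ral GTPases can be missed after CCCP, when they concentrate in puncta just outside mitochondria.

For that to happen, though, there must be a local concentration of protein for the mask to exclude. In the outcome you describe, the signal is uniform, so there is no such pool beside the mitochondria or elsewhere in the cytoplasm. With depolarization confirmed, the ordinary reading stands. Use the planned analysis, and report no detectable recruitment of the tagged kinase after one hour of CCCP.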